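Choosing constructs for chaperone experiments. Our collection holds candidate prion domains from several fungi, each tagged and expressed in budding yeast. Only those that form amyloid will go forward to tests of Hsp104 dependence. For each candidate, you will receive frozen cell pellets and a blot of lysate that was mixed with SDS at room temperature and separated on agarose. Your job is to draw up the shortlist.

1. Split fresh lysate in 1% SDS sample buffer. Boil half for about 7 minutes and leave half unheated, because heat dissolves some amyloids while others need it to enter the gel.
2. Run both beside a heat-sensitive amyloid control, whose collapse confirms adequate heating.
3. Shortlist candidates with a polymer smear in either lane. Demanding an unheated smear that boils down to monomer would discard the toughest amyloids, whose frequency is unknown.
4. Check shortlisted candidates with thioflavin T, since detergent resistance alone does not prove amyloid.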